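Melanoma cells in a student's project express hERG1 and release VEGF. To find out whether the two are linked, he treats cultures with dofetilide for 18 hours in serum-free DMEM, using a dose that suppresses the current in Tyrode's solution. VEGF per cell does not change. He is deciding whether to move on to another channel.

**1. Has he ruled out hERG1?**

No. Culture medium can rapidly reduce a blocker's effect even without serum, and he has only established block in saline.

**2. What should he measure next?**

He should record tail currents while applying a range of doses incubated in his DMEM, for 15 minutes and for 18 hours with cells. Percentage block is 100 × (1 − current with drug / current in drug-free DMEM).

**3. How does that guide his decision?**

If his original dose still blocks strongly, the null is informative. Otherwise, it is inconclusive, and he should repeat with a dose that does.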